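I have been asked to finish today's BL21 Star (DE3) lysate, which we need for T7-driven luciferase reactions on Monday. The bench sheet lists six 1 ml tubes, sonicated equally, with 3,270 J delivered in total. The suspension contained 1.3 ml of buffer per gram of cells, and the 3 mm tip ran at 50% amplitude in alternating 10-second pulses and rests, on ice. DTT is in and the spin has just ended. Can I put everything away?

Freezing straight away is normal for this strain, but that habit depends on how hard the cells were lysed. Had these tubes taken around 1,070 J/ml, I would expect weakened extract and would give it a run-off, meaning an hour at 37°C and a second centrifugation, to win back activity.

The sheet's total covers six milliliters, though, and 3,270 divided by 6 is 545 J/ml. That is right where these settings work best, so the extra incubation is unnecessary. I will aliquot the supernatant and flash-freeze it.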